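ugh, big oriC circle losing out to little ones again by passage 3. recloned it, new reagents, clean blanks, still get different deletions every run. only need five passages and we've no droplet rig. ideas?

Different deletions with clean blanks suggest they arise during amplification, probably by breakage and religation, then win by replicating faster. If your circle self-replicates in PURE, try 8% (w/v) dextran 200,000 in the reaction and any dialysis buffer, every passage. Crowding can suppress small circles for five passages without droplets, perhaps by limiting breakage. Start from clean template, since it may not clear existing ones, and compare with dextran-free lineages through passage 3. It's unproven in other systems.

Also cut the total doublings. Start with more template, dilute only 10- to 100-fold, and stop before plateau. Run several lineages, digest a sample each passage, and freeze some so you can restart from the last clean one.

If deletions still win, sequence a few and remove any repeats at the breakpoints. Or size-select between passages: run the product on 0.5% low-melt agarose, cut out the full-length supercoiled band using a stained guide lane, and recover it with agarase and wide-bore tips. You can also make droplets without a rig by vortexing the reaction into oil with surfactant. Aim for under one template per droplet, and check first that your circle survives the mixing.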